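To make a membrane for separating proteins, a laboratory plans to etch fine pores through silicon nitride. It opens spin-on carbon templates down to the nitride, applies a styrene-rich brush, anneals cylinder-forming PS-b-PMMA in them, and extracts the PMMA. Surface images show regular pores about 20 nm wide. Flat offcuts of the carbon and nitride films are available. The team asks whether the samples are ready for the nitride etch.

**1. Why are the images and the brush composition insufficient?**

Neither reveals what happens at the bottom. A styrene-rich brush can give PS-wetting carbon while leaving TEOS oxide PMMA-wetting. That floor pulls down a PMMA layer of its own, and the connected PS forms a barrier tens of nanometers deep under the pore. Nitride might behave similarly, but that needs checking.

**2. How can the offcuts help?**

Coat brushed and unbrushed offcuts with lamellar PS-b-PMMA at 1.25 times its period, anneal, and view them under an optical microscope. When PS occupies the top surface, islands identify PS wetting and holes identify PMMA wetting. Include bare oxide as a PMMA-wetting control, since hot annealing weakens the top surface's preference. Islands on brushed carbon together with holes on brushed nitride predict blocked pores.

**3. What must precede the nitride etch?**

Determine the leftover polymer thickness by cross-sectional TEM. Remove it with directional oxygen plasma, using time = thickness / in-hole etch rate, plus overetch, while preserving enough mask. After transfer and stripping, confirm pore opening and diameter.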